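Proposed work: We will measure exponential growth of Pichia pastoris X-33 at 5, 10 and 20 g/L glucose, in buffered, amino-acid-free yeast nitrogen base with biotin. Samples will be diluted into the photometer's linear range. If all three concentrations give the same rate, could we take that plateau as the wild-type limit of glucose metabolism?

Colleague's comments: A plateau usually raises fears of detector saturation, which your dilutions exclude.

The untested premise is that everything else in this strain works at full capacity. When a standard stock has a hidden lesion, its limitations get attributed to whatever is being studied. Thus a clock-gene knockout in crickets can seem to have little effect because some of the colony's controls already lack a working copy.

Your counterpart is His4, which in X-33 carries the damaging substitution C557G. The strain grows slowly without histidine, so all three cultures could be waiting on the same amino acid. The plateau might then lie below what glucose allows, and could not support your claim.

Please add histidine to precultures and test cultures alike, scaled to biomass. At 20 g/L glucose, expect about 10 g/L of dry cells, needing 100–150 mg/L. Use that throughout, and verify that doubling it changes nothing. Reserve "wild-type" for Y-11430 (CBS7435), as X-33 retains over 70 other mutations from GS115.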